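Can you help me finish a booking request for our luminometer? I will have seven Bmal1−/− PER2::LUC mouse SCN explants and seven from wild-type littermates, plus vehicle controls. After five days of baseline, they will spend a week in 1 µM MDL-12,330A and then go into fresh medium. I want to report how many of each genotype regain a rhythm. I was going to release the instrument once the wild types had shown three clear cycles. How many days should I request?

Each trace is the light produced as a slice makes PER2::LUC, so a flat stretch tells you only that no rhythm is detectable during those days. After chronic MDL-12,330A, wild-type explants cycle again immediately on washout, but Bmal1−/− explants usually stay arrhythmic until they have been washed a second time. The support for this is descriptive, so I can't give you an expected count out of seven. Even so, your stopping rule risks counting recoverable mutants as failures.

On day 12, lift every membrane into a new dish holding 1.2 ml of drug-free medium with 0.1 mM luciferin, and continue at 36 °C. On day 16, repeat the transfer for each mutant that is still arrhythmic, then record for seven more days. Those intervals are my suggestion, as none has been established.

Score recovery by fitting the baseline and finding repeated peaks one by one. Untreated mutants average roughly 18 hours between peaks, with wide scatter, so a 24-hour criterion would reject real rhythms.

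Request 23 days, and take your final counts at the end of the week following the second wash.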